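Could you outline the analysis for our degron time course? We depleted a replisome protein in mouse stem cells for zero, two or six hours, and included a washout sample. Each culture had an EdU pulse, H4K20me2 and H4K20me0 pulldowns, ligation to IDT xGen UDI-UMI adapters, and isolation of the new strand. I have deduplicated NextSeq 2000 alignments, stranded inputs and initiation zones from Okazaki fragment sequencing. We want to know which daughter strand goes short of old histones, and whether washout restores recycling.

Your choice of adapter decides which strand you will name. In SCAR-seq, xGen UDI-UMI libraries are reported to read out the complement of the nascent strand, so nascent forward fragments land in the reverse counts. The familiar (F − R)/(F + R) would give a convincing time course with the deficit on the wrong strand throughout.

1. Split each pulldown and input by the mapping strand of read 1, calling forward F and reverse R. Check that no script has already exchanged them, since the correction must happen only once.
2. Calculate counts per million for each strand in 1 kb windows, and average over 30 neighbouring windows on each side.
3. Subtract the stranded input from the same time point, and set negative values to zero.
4. Discard windows where both strands are below 0.3 counts per million.
5. Calculate **(R − F)/(R + F)** and average around your initiation zones.
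6. Read negative on the left and positive on the right as leading-strand bias. For H4K20me2, this means the lagging strand is relatively short of old histones. The reverse shape means the leading strand is.
7. Before naming either strand, process H4K20me2 from MCM2-2A cells with identical adapters and code. It should show a strong leading bias. If it comes out mirrored, your sign is inverted for the whole series.

The last step matters because the evidence for the inversion is a methods note citing the manufacturer, with no direct comparison of adapters. Your existing samples cannot replace that control. A symmetric zero-hour profile stays symmetric after a flip, and opposing H4K20me2 and H4K20me0 curves still oppose each other.

Finally, partition measures only relative occupancy. A flatter washout curve could reflect restored recycling or loss of histones from the favoured strand. Measure parental marks on nascent chromatin by spike-in-normalised ChOR-seq to tell these apart.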